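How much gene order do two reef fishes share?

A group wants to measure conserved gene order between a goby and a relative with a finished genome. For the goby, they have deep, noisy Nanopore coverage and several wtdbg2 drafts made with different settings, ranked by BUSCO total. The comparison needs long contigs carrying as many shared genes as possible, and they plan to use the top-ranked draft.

Nanopore reads often misstate homopolymer lengths. Compressing homopolymers lets seeds match despite those errors, but discards information that ordinary k-mers retain. The two seed types should thus find different overlaps, giving drafts with different breaks and missing genes.

If A and B are their complete BUSCO sets, together they hold |A| + |B \ A| genes. Ranking by totals ignores that second term, so compare identifiers and align the drafts. If the weaker, B, adds genes or joins, run quickmerge with A as query. Confirm improved completeness and contiguity without extra duplication, and verify new joins before interpreting gene order.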